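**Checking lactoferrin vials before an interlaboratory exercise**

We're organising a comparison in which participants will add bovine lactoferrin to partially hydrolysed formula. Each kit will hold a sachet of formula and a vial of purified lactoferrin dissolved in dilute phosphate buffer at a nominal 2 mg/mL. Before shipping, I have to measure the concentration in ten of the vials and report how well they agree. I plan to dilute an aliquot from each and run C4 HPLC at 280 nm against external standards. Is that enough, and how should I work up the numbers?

**Best answer:** Yes, ordinary external calibration is right for this job.

It gives misleading figures when lactoferrin is lost on its way out of a food. In some partially hydrolysed formulas, a single pH 8 phosphate extraction followed by heparin capture finds only about half of what was added. Laboratories do not all see the same thing, so anyone measuring such a formula should check its spike recovery. Food components may hold on to the protein or interfere with capture, or one extraction may just leave some behind.

Your vials, though, contain purified protein already dissolved in buffer, and the formula stays in its sachet. There are no food components to interfere and there is no extraction to be incomplete. Samples and standards reach the detector by the same route, so neither explanation applies.

Here is the whole procedure:

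1. Pick ten vials from across the filling run, and mix each by gentle inversion.
2. Prepare bovine lactoferrin standards in the same buffer, allowing for the reference material's stated purity. A series at 0.05, 0.10, 0.20, 0.30 and 0.40 mg/mL will bracket your diluted samples.
3. Dilute each vial's aliquot tenfold, for example by adding 100 µL to 900 µL of buffer.
4. Inject equal volumes of standards and samples using your normal C4 gradient, and integrate the lactoferrin peak at 280 nm.
5. Fit a straight line to peak area against standard concentration.
6. Calculate each vial's concentration as 10 × (peak area − intercept) / slope.
7. Find the mean and standard deviation of the ten values. Their relative standard deviation, in percent, is 100 × standard deviation / mean.

Dilute and inject as you planned, and put the mean concentration and relative standard deviation in your kit report.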